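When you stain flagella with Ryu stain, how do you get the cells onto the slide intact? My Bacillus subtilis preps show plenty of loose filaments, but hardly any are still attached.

Let the cells swim off into a drop of water, without ever smearing or mixing them. Loose filaments usually mean shearing. Put a small drop on a clean, grease-free slide, touch a wet loop to the edge of a fresh colony, then touch it to the drop for a few seconds. The drop should be barely cloudy.

Lower a coverslip gently, without pressing, and check that the cells are swimming. Leave it for five to ten minutes so that they settle onto the glass, then put a drop or two of Ryu stain at the edge and let capillary action draw it in. Look after another five to fifteen minutes, working inwards from that edge to find well-stained cells clear of precipitate. Don't heat-fix or pull the stain through with tissue.

If few cells were swimming before staining, suspect culture age, because older B. subtilis cultures lyse and leave filaments behind. Try the edge of a young colony on a moist plate, or late exponential broth diluted gently with a cut tip, without vortexing or spinning. Broth gives more background, so use very little.

If you still get bare cells, run a strongly motile strain such as NCIB 3610 alongside. Judge single cells and pairs, since those in long chains normally have flagellar expression switched off.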